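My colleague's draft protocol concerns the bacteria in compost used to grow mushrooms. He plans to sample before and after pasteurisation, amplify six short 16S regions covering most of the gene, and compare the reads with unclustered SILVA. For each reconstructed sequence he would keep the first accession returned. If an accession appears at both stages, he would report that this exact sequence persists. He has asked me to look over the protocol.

The sampling is reasonable, but keeping the first accession claims more than the reads establish. Entries that agree over all sequenced bases are tied, and the same accession can be returned for different members of a tie before and after pasteurisation.

Combining six regions makes these groups far smaller. Nevertheless, a panel spanning about 80% of the gene uniquely identifies only about 40% of entries in unclustered Greengenes. That rate does not carry over automatically to his primers and SILVA, so he should assume no unique identification until he has his own count.

That count is the main revision, and he can do it at his desk. He should start with his SILVA release, expanding entries that have up to three ambiguous bases, removing those with more, and retaining distinct sequences. He should then perform in silico PCR, accepting at most two mismatches per primer. From each product he should take only the bases his reads will cover, since using whole amplicons would credit him with any differences in their unread parts. Finally, he should group entries identical in every region and count those left by themselves, introducing the regions one at a time. This gives the resolution he can plan on and shows what each region buys in return for its PCR and its share of the reads.

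For the compost samples, he should sort reads by primer, match them to references and fit abundances across the regions jointly. Each group should carry its ambiguity, the exponential of the Shannon entropy of its candidates' shares. A value of one means a single candidate, while eight equally weighted candidates give eight.

He should add the count to the protocol, drop the first-accession rule, and report which groups are detected at both stages, with the ambiguity printed beside each.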